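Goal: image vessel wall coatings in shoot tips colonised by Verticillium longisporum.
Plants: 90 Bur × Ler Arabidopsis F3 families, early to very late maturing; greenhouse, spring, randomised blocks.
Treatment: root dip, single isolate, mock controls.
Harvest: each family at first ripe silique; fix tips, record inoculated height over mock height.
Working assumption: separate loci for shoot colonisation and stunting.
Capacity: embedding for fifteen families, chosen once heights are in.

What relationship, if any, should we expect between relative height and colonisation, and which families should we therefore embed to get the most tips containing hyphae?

Separate loci for stunting and colonisation would suggest that height says little about hyphae, while intuition suggests that the shortest plants hold the most fungus. Both readings treat these families as comparable apart from resistance. Yet they range from early to very late maturing, and development could influence both traits.

What does the same root dip mean to an early and a late family? An early one completes much of its stem elongation before disease has had time to restrict growth, so it should finish near its mock height. A late one spends weeks infected as a rosette and bolts already affected, so it has more opportunity to be stunted. Dividing by mock height corrects for inherited stature, including the erecta effect from Ler, but not for this timing.

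Does longer exposure also put more fungus in the late tips? It might, and that is the main risk to my reading. However, V. longisporum tends to spread up the shoot as the host flowers and matures, so time spent vegetative need not add much. Harvesting at first ripe silique matches the visible stage, but not the conditions in which it is reached. Late families will be ripening in a warmer greenhouse, which may hinder the fungus, and after longer to mount vascular defences. Randomised blocks and a single isolate remove positional and strain differences while leaving these intact.

I would therefore tentatively expect a positive relationship, with early, scarcely stunted families having more colonised tips. Separate loci are compatible with that, because maturity can link the traits. Choosing the most stunted families could select the emptiest tips.

Since height is only an indirect guide, plate a few surface-sterilised stem pieces from just below the fixed tips at each harvest. Plan to embed fifteen early-maturing families with high relative height. Keep those that yield frequent fungal outgrowth, and replace any that do not with the families that plate best, whatever their height.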